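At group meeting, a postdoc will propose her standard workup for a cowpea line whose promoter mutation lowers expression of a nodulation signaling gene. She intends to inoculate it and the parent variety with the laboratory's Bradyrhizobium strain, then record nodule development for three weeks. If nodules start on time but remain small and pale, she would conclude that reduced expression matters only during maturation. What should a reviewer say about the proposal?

Ask her to repeat the whole comparison, in parallel, with another effective Bradyrhizobium before she excludes an early role. An on-time start would show only that the line starts on time with her strain.

Medicago truncatula illustrates the danger. With Sinorhizobium medicae WSM419, its weak signaling mutant nsp2-3 has no visible early lag and goes on to form short, mostly white nodules. With S. meliloti 1021, the same mutant starts days late. The wild type's schedule looks the same with either partner. This is no prediction for cowpea, but a similar dependence there would make her phrase "only during maturation" wrong, with nothing in the controls to show it.

The revised workup needs twice as many plants and runs as follows.

1. She should select a second strain that supports good growth of the parent without added nitrogen. If none is documented, the first to try is the candidate yielding the highest parental shoot dry weight in low-nitrogen conditions.
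2. She should apply each strain to its own batch of five-day-old mutant and parent seedlings, at an optical density (OD600) of 0.1.
3. At four and ten days after inoculation, she should use a microscope to record the stage and tally nodule precursors and nodules, measuring the mutant against the parent within each batch.
4. She should retain her three-week endpoint, since observation to day 18 or beyond distinguishes lateness from failure and captures the maturation defects that interest her.
5. She should report unequal gaps as a strain-dependent phenotype, showing both. Matching gaps support an early phenotype stated for those two strains.

Linking the defects to the promoter change also takes genetic evidence from rescue, cosegregation or an independent allele. The reviewer should approve the proposal once the second strain is included.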